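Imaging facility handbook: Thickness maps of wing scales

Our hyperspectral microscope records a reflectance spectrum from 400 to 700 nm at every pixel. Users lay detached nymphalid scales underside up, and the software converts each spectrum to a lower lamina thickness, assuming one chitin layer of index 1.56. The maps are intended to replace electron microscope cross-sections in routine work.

Subtract a provisional 20–25 nm from mapped thicknesses before treating them as section values.

1. Label uncorrected maps as optical fits. Lamina spectra generally sit 40–80 nm redward of calculations from sections, which the software reads as extra thickness.
2. Section some mapped scales, from thin to thick, and fit a local thickness offset. Adjusting for tilt or sputtered metal cannot replace this, since neither explains the difference.
3. Verify that offset on fresh scales before adopting it. The provisional figure comes mainly from one setup, and other laboratories' findings vary.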